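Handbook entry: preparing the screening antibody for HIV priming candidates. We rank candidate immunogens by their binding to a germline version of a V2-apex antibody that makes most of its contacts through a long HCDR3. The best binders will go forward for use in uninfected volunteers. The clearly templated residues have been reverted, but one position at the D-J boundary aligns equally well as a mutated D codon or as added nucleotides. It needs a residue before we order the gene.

1. Obtain deep heavy-chain repertoires from several unexposed people. Volunteers make their own junctions, whereas alignment reconstructs only our donor's.
2. Search long HCDR3s, starting at our antibody's length, for the reverted stretch from D motif to HCDR3 end. Preserve spacing and make the doubtful position a wildcard, so any residue can appear.
3. Tally residues there, counting each clonotype once per donor to discount expansions.
4. Order the most frequent residue, even if it is neither mature nor D-encoded. Keeping the mature residue can flatter weak immunogens.
5. Flag sparse, nearly tied or donor-dependent counts as uncertain.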